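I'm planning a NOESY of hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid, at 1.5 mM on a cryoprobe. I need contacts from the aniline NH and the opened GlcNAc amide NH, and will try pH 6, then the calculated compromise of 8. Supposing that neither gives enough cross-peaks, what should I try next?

Both settings were inherited from other compounds, so two disappointments might only show that yours differs from them. Geneticists meet this when human cutoffs for X-chromosome coverage fail to identify normal ewes, possibly because the sheep reference assembly is incomplete.

Your equivalents are the custom for plain hyaluronan and generic exchange rates. Stopping at their limits could make an observable linker seem hopeless. They put the amide's disappearance above pH 9, yet this compound's reported optimum is 9.4, probably because the aniline needs more base to slow its exchange and the amide tolerates it.

Go higher, then. Take 1D spectra up to about pH 10 at your NOESY temperature, in small steps beyond 8.5, and choose the best point for the weaker NH. Cooling should help if it remains marginal. Finally, check that proton and carbon shifts match those at pH 6 before assuming the same conformation.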